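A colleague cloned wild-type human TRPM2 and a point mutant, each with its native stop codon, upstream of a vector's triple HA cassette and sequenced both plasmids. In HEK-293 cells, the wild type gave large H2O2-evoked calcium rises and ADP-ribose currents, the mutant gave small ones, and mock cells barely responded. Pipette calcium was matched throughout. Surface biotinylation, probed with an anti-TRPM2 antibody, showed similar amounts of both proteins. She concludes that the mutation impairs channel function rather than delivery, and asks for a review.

Her conclusion is sound. Weak responses from surface-expressed human TRPM2 can be an artifact when three HA copies are translated onto its C-terminus. That fusion almost removes the H2O2 response and greatly lowers ADP-ribose currents, and ending the protein after one copy largely repairs it. Her inserts, however, retain their native stop codons. Translation ends before the cassette, so neither channel carries a tag and there is nothing to shorten or reclone.

She should finish the analysis in the usual way. For each cell, she should divide peak current by capacitance and compare the resulting densities at the same ADP-ribose concentration. She should summarize baseline-subtracted calcium responses by independent transfection, with mock cells shown alongside. Surface bands should be quantified within the blot's linear range, with an intracellular protein serving as a check that labeling stayed outside the cells.

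Similar surface abundance with lower activity supports a functional defect caused by the mutation. She can report that as planned, noting that whole-cell measurements alone do not distinguish reduced opening from reduced conductance.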